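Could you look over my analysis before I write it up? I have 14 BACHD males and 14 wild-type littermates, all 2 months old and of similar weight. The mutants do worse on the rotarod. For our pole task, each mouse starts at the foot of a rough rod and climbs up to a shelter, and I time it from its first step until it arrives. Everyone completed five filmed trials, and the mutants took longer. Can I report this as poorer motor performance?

Yes, the ordinary reading fits your task. Pole times become misleading when losing control can get a mouse to the finish sooner. BACHD mice can beat wild-types going down a pole or across a raised beam, possibly because they slide, brake poorly or hurry to leave a height.

Your mice travel upward. A slide costs them distance, there is no descent to brake, and wanting to get down cannot bring them to the top earlier. Those shortcuts are therefore closed.

Average the five trials for each mouse, and compare the two groups of 14 means with a two-sided Welch's t-test. Report the difference in seconds with its 95% confidence interval, and plot every animal. Describe the result as slower climbing, consistent with the rotarod deficit. The similar weights make extra load an unlikely explanation.

Call the measure ascent time so that nobody confuses it with descent. Pole findings vary between laboratories, so confirm the gap in a fresh cohort before relying on it in further work.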